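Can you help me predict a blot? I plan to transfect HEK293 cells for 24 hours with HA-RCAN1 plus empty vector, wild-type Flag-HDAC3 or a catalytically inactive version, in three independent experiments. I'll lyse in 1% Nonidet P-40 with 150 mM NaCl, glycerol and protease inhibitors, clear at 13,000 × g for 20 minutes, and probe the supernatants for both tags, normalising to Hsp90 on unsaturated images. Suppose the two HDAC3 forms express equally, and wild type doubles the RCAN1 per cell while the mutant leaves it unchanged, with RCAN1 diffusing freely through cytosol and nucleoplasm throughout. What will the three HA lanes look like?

Your blot reports the RCAN1 that reaches the supernatant, so it helps to follow a molecule from the cell into the tube. At harvest it is diffusing through cytosol or nucleoplasm, with twice as many copies present in the wild-type HDAC3 cells. When the Nonidet P-40 arrives, the membranes dissolve and a cytosolic molecule is released almost immediately.

A nuclear molecule could, in principle, be discarded with the pellet. To hide the doubling, though, about half the RCAN1 in the wild-type sample would have to be selectively retained there. That would require binding to chromatin or another insoluble structure, or aggregation, and you have specified that it diffuses freely. In 1% detergent and 150 mM salt, the nuclear membranes are no longer a barrier, so a small soluble protein should leak out during lysis. It is also far too small to sediment at 13,000 × g in 20 minutes. Recovery should therefore be similar in all three samples.

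The molecule then waits in lysate, where it might be degraded or have its acetylation changed. Cold, dilution and protease inhibitors should keep losses small, and ubiquitin-dependent turnover largely stalls as ATP is diluted and depleted. Any deacetylation after lysis should not appreciably alter recognition of the HA tag. Neither process is likely to erase a twofold difference established in the cells.

You should see HA-RCAN1 at the same position in all three lanes, with Hsp90-normalised intensities of roughly 1 : 2 : 1 for empty vector, wild-type HDAC3 and inactive HDAC3. The Flag bands should be equal in the two HDAC3 lanes and absent with empty vector, and Hsp90 should be even throughout.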